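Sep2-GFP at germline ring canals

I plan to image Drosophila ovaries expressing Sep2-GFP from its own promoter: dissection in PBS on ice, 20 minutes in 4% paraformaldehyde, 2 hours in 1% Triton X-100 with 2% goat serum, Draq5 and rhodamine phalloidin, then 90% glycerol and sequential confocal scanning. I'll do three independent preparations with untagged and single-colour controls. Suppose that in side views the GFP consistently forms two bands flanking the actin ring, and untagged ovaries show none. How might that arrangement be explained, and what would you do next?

I'll begin with the geometry. A ring canal is a short, membrane-lined tube with an actin-rich wall, and a ring seen edge-on looks like a band. Two GFP bands flanking the actin would therefore most simply be two septin rings, one at each opening. That makes physical sense, because septins favour curved membrane, and the canal membrane bends outward into each cell there.

Could fixation have produced this? Formaldehyde, detergent and glycerol can shrink tissue or extract protein, but here they would have to split one band into two, symmetrically and repeatedly, while leaving the actin ring intact. Ring canals are sturdy, and the long Triton step follows crosslinking. I could believe some dimming or altered spacing, but an invented doublet is unlikely. Brief chilling is also more likely to disturb microtubules than to build paired rings.

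I also wonder whether the central gap could be a detection effect. Antibodies can be excluded from dense structures, but I'm looking at GFP's own fluorescence, so access doesn't matter. The untagged ovaries exclude autofluorescence, sequential scans with single-colour controls address bleed-through, and a chromatic offset would shift a band without duplicating it.

So I would read this as a real arrangement, most likely a Sep2 collar at each end of the canal, perhaps supporting the membrane junction, though location alone doesn't establish function. Next I would collect fine z-stacks of large canals whose axes lie in the imaging plane, confirm that each band closes into a ring, and measure diameter and spacing relative to actin across stages. Pnut staining, including in untagged ovaries, would show whether native septin complexes share the pattern, and a quick look at live egg chambers would confirm the spacing. Germline Sep2 depletion or mutant clones, allowing for compensation by Sep5, would then test whether the collars matter for canal growth or stability.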